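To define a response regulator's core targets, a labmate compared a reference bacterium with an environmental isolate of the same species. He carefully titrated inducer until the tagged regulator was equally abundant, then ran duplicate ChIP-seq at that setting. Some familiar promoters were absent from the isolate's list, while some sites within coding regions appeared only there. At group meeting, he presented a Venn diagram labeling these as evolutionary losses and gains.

Both sides of that diagram could have one cause. Strains with equal regulator abundance can be about fivefold apart in phosphorylation, and a less phosphorylated regulator may leave promoters while occupying other sites.

I would ask for three things. First, repeat the replicated experiment in each strain at a clean low dose and a roughly fourfold higher one, verifying increased protein and including uninduced and untagged samples. Keep thresholds constant, show each dose, and place a site in the overlap whenever both strains pass at any dose.

Second, quantify phosphorylation in all four conditions by Phos-tag, as shifted/(shifted + unshifted). Samples must stay cold and unboiled, apart from a heated control.

Third, compare each site's enrichment, treating promoter and non-promoter peaks separately. Faint peaks over unchanged DNA that strengthen with induction point toward an activity difference.

This pattern has not held in every lab, and whether induction restores sites favored by low phosphorylation is untested. Before claiming gains, he should see whether they appear in a kinase-deficient mutant of the more phosphorylated strain.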